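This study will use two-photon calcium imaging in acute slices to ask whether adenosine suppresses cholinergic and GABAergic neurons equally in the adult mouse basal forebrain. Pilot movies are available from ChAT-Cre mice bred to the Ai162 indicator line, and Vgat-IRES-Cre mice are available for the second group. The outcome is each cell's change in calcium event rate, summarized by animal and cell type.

We will retain the ChAT cross, which usually matches adult viral labeling in specificity. Because results differ among labs and mice, we will stain for ChAT, require at least 95% of indicator-positive cells in the imaged region to be ChAT-positive, and exclude animals with obvious ectopic expression.

A Vgat cross permanently reports past Cre activity and can mark most cholinergic neurons here. Vgat adults will therefore receive Cre-dependent indicator AAV, starting at about 30 nl, four weeks before imaging. Vgat in situ hybridization will verify that group's identity.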